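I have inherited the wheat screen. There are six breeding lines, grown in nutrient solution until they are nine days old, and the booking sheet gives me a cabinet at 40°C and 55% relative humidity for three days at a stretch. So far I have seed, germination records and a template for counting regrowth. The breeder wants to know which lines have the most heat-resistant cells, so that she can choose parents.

I should run every line in near-saturated air as well as at 55% humidity. The booked setting gives a vapor pressure deficit of about 3.3 kPa, and over three days shoots may lose water faster than submerged roots supply it. A single ranking could reward tight stomata when the breeder is asking about cells.

My reasoning comes from limited evidence in young rice, where humid air can improve survival despite reducing evaporative cooling. Wheat may balance those effects differently, so I will log leaf and solution temperatures and establish the direction myself.

First I will pilot durations that leave some plants alive and some dead. Then I will do three independent runs of about 50 seedlings per line and humidity, keep the solution topped up, and score after ten days of recovery. I will also follow leaf relative water content for at least 36 hours.

If a line stays wetter at 55% and its lead shrinks near saturation, water retention probably explains part of its success. Lines that still lead in saturated air are my better candidates for cellular protection.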